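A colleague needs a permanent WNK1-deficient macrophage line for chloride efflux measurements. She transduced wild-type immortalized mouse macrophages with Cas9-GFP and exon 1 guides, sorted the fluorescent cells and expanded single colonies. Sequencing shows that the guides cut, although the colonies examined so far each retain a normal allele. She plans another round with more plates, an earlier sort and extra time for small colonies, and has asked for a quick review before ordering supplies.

The most useful change is a different starting line, and her revised plan leaves that untouched.

Working guides combined with a persistently spared allele suggest that complete knockouts are being eliminated. When chloride drops, WNK1 switches on cotransporters that bring chloride and potassium back. Without this correction, NLRP3 fires more readily, and in her inflammasome-competent cells the likely outcome is pyroptosis. Sorting sooner and nursing small colonies would leave that pressure in place. She should not settle for heterozygotes, in which the remaining copy still restrains NLRP3.

I recommend the following sequence.

First, she should confirm that the project concerns transport alone. Chloride loss remains sensitive to WNK1 inhibition without NLRP3, so she can probably spare the inflammasome. If she cannot, she should expand floxed Wnk1 CreERT2 macrophages, give a titrated dose of 4-hydroxytamoxifen for 48 hours and assay promptly beside treated controls.

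Second, for a permanent line, she should acquire a parent lacking caspase-1, ASC or NLRP3. RIPK1 deficiency is no alternative. If she makes the parent herself, it must fail to release IL-1β after LPS and nigericin.

Third, she should repeat her transduction and single-cell sort in that background and examine 30–40 clones. Something near 20% should be null. The probability of at least one success in n clones is 1 − (1 − p)^n, where p is the null fraction, which she should revise as genotypes arrive.

Fourth, she should verify candidates by sequence and by immunoblot, with a gradient gel and overnight cold transfer to accommodate WNK1's size.

Finally, she should measure efflux against control clones of the new parent, tracking LDH release to exclude leakage.

This explanation has only modest support, and rare nulls may exist in her original line. Editing both parents side by side, with a check that initial cutting is similar, would show whether the background is responsible.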